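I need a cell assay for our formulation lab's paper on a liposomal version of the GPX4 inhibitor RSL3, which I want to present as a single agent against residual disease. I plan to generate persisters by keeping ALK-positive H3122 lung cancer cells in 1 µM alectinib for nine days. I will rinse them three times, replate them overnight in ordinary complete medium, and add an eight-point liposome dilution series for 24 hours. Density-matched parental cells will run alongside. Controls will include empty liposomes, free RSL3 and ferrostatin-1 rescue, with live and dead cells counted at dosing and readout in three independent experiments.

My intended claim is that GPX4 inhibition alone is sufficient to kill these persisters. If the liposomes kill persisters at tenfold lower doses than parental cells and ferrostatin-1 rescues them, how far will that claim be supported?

The word "alone" rests on my three rinses and one night in plain medium. That would be ample for a drug that leaves cells freely, but alectinib is a very lipophilic weak base, and these cells will have spent nine days in a concentration far above that needed to inhibit ALK. It could build up in membranes and lysosomes and keep feeding back onto the kinase. Replating gets rid of drug stuck to the old plastic, but any intracellular store travels with the cells.

I might therefore be testing RSL3 plus continuing ALK inhibition in the persisters, against RSL3 alone in the parentals. That could produce a tenfold window by itself if ALK signalling supports their antioxidant defences. Ferrostatin-1 would rescue either way, because it identifies how the cells die without showing what made them vulnerable. Free RSL3 would share the same carryover.

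My other worries are better covered. Matched density deals with crowding, empty liposomes with carrier toxicity, and live and dead counts at both ends separate killing from arrest. Some persisters may revert overnight, but that should narrow the window, so it wouldn't explain a positive result. It does mean I can't simply wash out for a week, since lost sensitivity could then reflect either drug clearance or loss of the persister state. RSL3 also reacts with other selenoproteins, so the claim is safest when it names the compound.

As planned, I could say with confidence that liposomal RSL3 selectively induces ferroptosis in cells recently treated with alectinib. Sufficiency would remain unproven. I don't know that enough alectinib lingers, but it is plausible, and it bears directly on presenting this as a single agent.

I'll keep the assay and add sister wells harvested at dosing, to measure cellular alectinib by LC-MS and phosphorylated over total ALK, alongside parentals and persisters kept on drug. If alectinib is negligible and ALK phosphorylation has recovered while the tenfold window holds, I'll claim that liposomal RSL3 alone kills these persisters in culture. Otherwise, I'll describe it as killing during residual ALK inhibition and leave out the single-agent claim.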